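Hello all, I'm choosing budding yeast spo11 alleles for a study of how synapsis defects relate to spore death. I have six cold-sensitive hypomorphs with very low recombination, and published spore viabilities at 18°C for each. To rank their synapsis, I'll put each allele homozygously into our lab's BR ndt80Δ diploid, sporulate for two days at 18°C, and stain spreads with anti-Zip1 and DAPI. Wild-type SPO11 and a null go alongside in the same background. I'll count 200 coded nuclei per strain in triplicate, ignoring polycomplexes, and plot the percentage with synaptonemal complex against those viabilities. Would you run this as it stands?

The scoring looks sound to me. Coded nuclei in triplicate give adequate precision, excluding polycomplexes avoids counting Zip1 aggregates as synapsis, and the null shows what Zip1 staining looks like without breaks. Sporulating at 18°C matches the temperature of the published viabilities. Two days might be early for BR at that temperature, but the wild type would reveal that.

The ndt80 deletion needs more thought. It is there to collect nuclei at pachytene, yet Ndt80 also helps end the period in which Spo11 can make breaks. Without it, chromosomes that have not engaged their homologues remain competent for further breakage. A weak Spo11 can therefore keep working and may eventually produce enough recombination to support extensive synapsis. In an NDT80 cell, the same allele makes few breaks, provokes little checkpoint delay, and may proceed to division before achieving that.

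The viabilities necessarily came from cells that left prophase and made spores. I would thus be plotting synapsis after an artificially extended prophase against death after an unextended one. The rescue would probably vary between alleles, compressing or even reordering the ranking, and could suggest that spores die despite good synapsis. Neither control would expose this, because the wild type synapses anyway and the null has no activity to accumulate. I am fairly confident about the direction of this bias, though less sure of its size after two days in the cold.

I would change the design and rank the alleles in NDT80 BR diploids at 18°C. I would take spreads over a time course, following meiotic divisions by DAPI so that brief or delayed synapsis is not mistaken for its absence. I would also dissect tetrads from those same cultures, so that synapsis and viability describe the same meiosis.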